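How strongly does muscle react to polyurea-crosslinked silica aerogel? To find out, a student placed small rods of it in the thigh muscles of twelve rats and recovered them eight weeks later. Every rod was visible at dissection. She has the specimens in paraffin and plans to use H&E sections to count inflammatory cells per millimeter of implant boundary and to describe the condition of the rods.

Start with where the cells sit. Some lie in the surrounding tissue, and others cling to the rod. The true count is the sum of these two groups.

Next, follow a slice to the microscope. Processing preserves the rod, and the microtome delivers it with its neighbors. In the first staining baths, though, aerogel easily separates from slides of the poly-L-lysine, silane or Superfrost type. The tissue remains around a round opening, while some clinging cells may depart. Thus the observed count equals the true count minus an unknown loss. The rod looks resorbed, the reaction may look gentler, and counting more such slides repeats the bias.

Since the loss cannot be calculated afterward, she must prevent it. She should place 5 µm sections on egg albumin-coated glass, where aerogel can stay through H&E and coverslipping.

That remedy is only lightly documented. She should first confirm, on a spare section and an unimplanted rod section, that material present before dewaxing is still there at the end. She can then divide cell counts by the length of intact boundary. Openings call for recuts or, failing that, an entry of "not assessable."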